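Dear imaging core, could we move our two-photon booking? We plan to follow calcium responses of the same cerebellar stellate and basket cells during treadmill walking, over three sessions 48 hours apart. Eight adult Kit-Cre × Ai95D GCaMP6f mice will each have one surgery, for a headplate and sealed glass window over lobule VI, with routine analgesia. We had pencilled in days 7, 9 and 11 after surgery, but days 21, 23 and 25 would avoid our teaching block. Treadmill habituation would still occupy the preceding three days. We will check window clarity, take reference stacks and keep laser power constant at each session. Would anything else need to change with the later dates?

Days 21, 23 and 25 keep the 48-hour spacing, and habituation still falls immediately before imaging, so the only thing that moves is the age of the preparation. I need to think about what two more weeks could do to the indicator, the window and the animals.

With a virally delivered indicator, I would worry about expression climbing, nuclei filling and responses changing over that interval. Here, though, GCaMP6f comes from a genomic reporter switched on by Cre, and these are adults. Surgery does not start an expression clock, so I see no reason to expect meaningfully different labelling in the stellate and basket cells a fortnight later.

The window could change, since dura can thicken and bone can regrow beneath the glass. That is a real risk for an individual mouse, but three to four weeks is an ordinary working age for a sealed chronic window, and these cells lie in the superficial molecular layer, where optical access is easiest. The delay also lets postoperative inflammation and swelling subside. At day 7 the tissue may still be settling, which could make the same cells harder to find again and their activity less stable. Clarity checks and reference stacks are already planned for every session, so they would reveal deterioration that might otherwise be mistaken for a change in responses at constant laser power.

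The headplate has to hold for longer, but a properly cemented one normally lasts well beyond 25 days. Habituation would now fall on days 18 to 20 instead of days 4 to 6, further from surgical discomfort and analgesia, which should if anything favour natural walking. Nor is there a comparison that the delay would spoil, because all eight mice move together and the question concerns the same cells across sessions, with nothing tied to early recovery.

I would move the booking to days 21, 23 and 25 and leave the rest of the protocol as it is.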